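Dear colleague,

A vaccine analyst would naturally assume that one standard serves every formulation. Yet in a competitive antibody assay, the preservative thimerosal follows the sample onto the plate and lowers the signal, possibly by damaging the reagents. Low signal there means more antigen, so potency can be overstated unless the reference contains preservative too.

Veterinarians testing sheep for a respiratory mycoplasma meet something related. Nasal DNA extracts can inhibit PCR so strongly that a tenfold dilution finds more carriers than the neat extract does. In both assays, something arrives with the target and dampens its signal. That brings me to your plan.

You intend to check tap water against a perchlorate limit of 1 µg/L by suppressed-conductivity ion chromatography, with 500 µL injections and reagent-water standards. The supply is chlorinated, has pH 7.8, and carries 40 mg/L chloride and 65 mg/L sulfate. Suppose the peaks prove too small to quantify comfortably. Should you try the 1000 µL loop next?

A bigger loop also delivers more chloride and sulfate, your equivalents of the preservative and the swab's inhibitors. Their peak's tail can distort perchlorate, and here lost signal means an underestimate. Unlike the veterinarians, you have too little target to dilute.

Expect better standards but possibly worse samples. At 1 µg/L, a loss of about 15% at 500 µL can become 30–50% at 700–1000 µL, hiding an exceedance. Higher concentrations suffer less. Other labs report mixed results, so test each volume with similar perchlorate-free water spiked at 1 and 5 µg/L, aiming for 85–115% of the clean standard's response.

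If no volume gives both recovery and sensitivity, try barium/silver/hydrogen cartridges, adding calcium chloride if calcium is low or unknown. Carry blanks and low spikes through them, since reporting below about 1.5 µg/L needs its own validation. Confirm anything borderline with standards made in matching water.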